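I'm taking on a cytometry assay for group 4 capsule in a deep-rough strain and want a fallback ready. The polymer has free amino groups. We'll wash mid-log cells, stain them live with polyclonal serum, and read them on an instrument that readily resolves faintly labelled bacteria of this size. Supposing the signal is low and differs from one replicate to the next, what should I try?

The cytometer's sensitivity would be everyone's first suspect, but ours already resolves faint bacteria. I notice instead that the method excludes preserved material, apparently assuming that preservation ruins the target. Assays often need only scraps of structure, so that assumption can close off a useful route. Spiders stored for years in strong ethanol without refrigeration can still provide sequenceable RNA, probably because dehydration slows its decay.

My preservative would be formalin, and polyclonal recognition of this capsule survives it. The amino groups I'd be trying to protect probably even help, letting loose chains be cross-linked to the surface. If I persisted with live cells, I could underestimate capsule or abandon a workable assay.

My next move will therefore be fixation ahead of all washes and antibodies. That means one gentle spin, then 2 × 10^7 cells/mL in PBS with 0.5% formalin, agitated overnight at room temperature. Tris, glycine and BSA stay out because they consume fixative. I'll wash, stain and compare with live portions, keeping the change if the signal rises and steadies while polymer-negative and preimmune controls stay blank.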